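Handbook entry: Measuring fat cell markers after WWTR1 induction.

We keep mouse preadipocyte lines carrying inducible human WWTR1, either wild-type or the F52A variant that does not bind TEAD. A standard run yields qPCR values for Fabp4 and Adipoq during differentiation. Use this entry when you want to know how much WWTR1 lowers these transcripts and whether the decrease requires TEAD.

1. Include matched inducible GFP cells, because F52A retains other interaction domains. In virus-positive Merkel carcinoma cells it can raise T antigen, which wild-type lowers. Its behavior in preadipocytes needs measuring.

2. Calculate log2(induced/uninduced) for every line to allow for different starting levels.

3. Subtract GFP's value from each construct's value, since using F52A as the baseline would count any mutant-driven increase as repression.

4. Test both differences two-sided, because either direction is possible. A decrease with wild-type alone supports TEAD dependence, while similar decreases suggest TEAD independence or overexpression stress.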